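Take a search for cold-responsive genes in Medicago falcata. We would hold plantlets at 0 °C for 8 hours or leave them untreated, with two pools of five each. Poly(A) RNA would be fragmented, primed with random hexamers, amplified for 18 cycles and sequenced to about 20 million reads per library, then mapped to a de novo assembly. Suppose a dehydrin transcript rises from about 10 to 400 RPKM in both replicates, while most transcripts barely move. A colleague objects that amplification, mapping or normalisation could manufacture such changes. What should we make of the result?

RPKM reflects a transcript's share of mapped fragments, adjusted for length, so the question is what could raise that share fortyfold without a change in the plants' RNA. For a transcript of roughly 1 kb, with most reads mapping, you are comparing about 200 reads with 8,000. If cold had no effect, all four libraries should give similar values.

Eighteen PCR cycles can introduce duplicates and favour certain sequences, but the same dehydrin sequence is amplified in both conditions, so that bias largely cancels. It would need roughly 23% more amplification per cycle, in both cold libraries alone, to produce this change. Random jackpots would give stacks of identical fragments and would be unlikely to recur in both pools.

A de novo assembly can merge related dehydrins or alleles, so reads may be assigned to the wrong family member. With a common reference, that could blur which gene responded, but the extra reads still have to come from extra dehydrin-like RNA. Normalisation can shift values when a few abundant transcripts dominate a library, but it shifts the other transcripts too, and most of yours barely move.

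You should read this as a real, roughly fortyfold rise in relative dehydrin transcript abundance after cold treatment, which fits the well-established behaviour of this family. Your colleague's mechanisms are far too small or too general to explain it. Keep it as a strong cold-responsive candidate, and use paralogue-specific RT-qPCR if you need to identify the exact gene.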